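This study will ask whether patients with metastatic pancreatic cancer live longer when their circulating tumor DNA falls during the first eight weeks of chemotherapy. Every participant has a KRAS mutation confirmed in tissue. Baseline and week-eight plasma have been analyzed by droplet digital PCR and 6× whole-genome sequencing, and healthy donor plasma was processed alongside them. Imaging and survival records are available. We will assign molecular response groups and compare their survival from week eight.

Before assigning any response, we will measure the floor of our ichorCNA estimates using donors outside the reference panel and patient samples independently judged to have low burden. Donors alone could understate it. Even at this depth with low-purity settings, readings may flatten near 5%, making a deep response look modest. They may instead fall below 3% or to zero, which would not demonstrate clearance.

We will check agreement with PCR within quartiles of positive allele fraction. Values on a plateau will be recorded as unquantifiable and will not enter fold changes.

A fall from well above the floor down to it will count as response. Patients starting at the floor will be unevaluable by ichorCNA.

Becoming PCR-negative will not suffice, because substantial tumor signal can persist when one locus goes undetected. Negatives well above the floor will provisionally count as persistent tumor DNA and be reviewed against tissue and baseline profiles, blind to survival. Because the frequency of true misses is uncertain, we will run the survival comparison with and without these patients.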